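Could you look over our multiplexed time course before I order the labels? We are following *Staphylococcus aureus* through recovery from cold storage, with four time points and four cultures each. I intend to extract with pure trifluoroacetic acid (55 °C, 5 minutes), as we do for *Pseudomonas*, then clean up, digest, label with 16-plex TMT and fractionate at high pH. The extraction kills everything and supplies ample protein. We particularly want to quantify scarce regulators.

Plan to bead-beat these samples, and confirm that choice before labelling. With *S. aureus*, your extraction can cost well over half of the identifiable peptides despite full killing and ample protein. Fractionation cannot restore what was never recovered, and sixteen equally poor extracts may agree nicely.

1. Make six equal pellets from a spare culture and process three with your acid protocol.
2. Suspend the others, at about 2 OD units each, in 500 µL of buffered 8 M urea without heating. Give them three 45-second rounds with 0.1 mm silica beads at 6.5 m/s, with 90-second breaks. Clarify, and verify inactivation independently.
3. Clean up all six by SP3, digest, and run them individually without labels, using the same load and method. Leave match-between-runs off. A pooled TMT run would share identifications across channels and obscure the difference.
4. Judge by fully cleaved peptides, reproducibility and proteins supported by two or more peptides.

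Use acid for the time course only if it performs comparably. Little is known about how growth state affects the shortfall, so check chilled cells too.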